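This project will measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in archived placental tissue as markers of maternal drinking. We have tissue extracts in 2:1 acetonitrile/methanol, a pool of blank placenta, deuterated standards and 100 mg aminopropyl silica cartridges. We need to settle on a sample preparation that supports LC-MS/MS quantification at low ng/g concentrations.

We will start from a sequence developed for meconium. In that material, methanolic ammonia releases interferences with both analytes, and 5% formic acid in methanol releases them with EtG, so choosing an eluent by pKa alone is insufficient.

Every solvent portion will be 1 mL, freshly prepared. Cartridges will be conditioned with methanol and then 1% aqueous formic acid, loaded, washed with methanol and vacuum-dried for 3 minutes.

EtS will be collected in 5:95 ammonium hydroxide (25% stock)/acetonitrile. Acetonitrile is the critical choice, since it should leave EtG and interferences bound. Next, 1% formic acid in methanol and then plain methanol will carry impurities to waste. After another 3 minutes of drying, EtG will be collected in 3% formic acid in methanol. Fractions will be evaporated separately, because mixing them wet produces ammonium formate and suppresses ionization.

Placenta needs its own optimization, so we will first assay every fraction from spiked tissue. If EtG enters the 1% wash, we will reduce its strength or volume. Calibrators will be prepared in blank placenta.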